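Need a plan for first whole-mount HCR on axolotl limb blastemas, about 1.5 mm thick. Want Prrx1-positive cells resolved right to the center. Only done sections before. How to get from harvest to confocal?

I'd use extended incubations, aqueous clearing and a long-working-distance objective, allowing about ten days. Harvest with a little stump for handling, fix in 4% PFA overnight at 4°C, and dehydrate into methanol at least overnight at −20°C. Use white animals if possible, or bleach pigment with peroxide before probing.

Rehydrate and try 10 µg/mL proteinase K for 15 and 30 minutes at room temperature on separate pilots, then postfix for 20 minutes. Give another pilot DEEP-Clear S1 (THEED, Triton X-100 and urea) instead, for 30 minutes at 37°C, then wash in 5× SSCT. S1 improves deep labeling and brightness in planarians but may not in blastemas, so compare central planes across these and an untreated pilot.

Prehybridize, and rock in 10 to 20 nM probe for two days at 37°C. Wash four times for 30 minutes in warm probe wash buffer, then in 5× SSCT. Amplify with separately snap-cooled Alexa 647 hairpins, 60 nM each, for 24 to 48 hours in the dark at room temperature. Wash for a day and stain with DAPI overnight.

Clear in EasyIndex for one to two days and mount with a spacer. Use an index-matched 20× objective with about 2 mm working distance, taking 2 µm steps and ramping the laser with depth. With 1 mm working distance, mount between coverslips and image both sides.

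Include a no-probe control, and cut one stained pilot across to image the exposed center. A bright center there means any fading needs better clearing or optics, while a dark one calls for more permeabilization. If that fails, stain halved blastemas or 300 µm vibratome slices.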